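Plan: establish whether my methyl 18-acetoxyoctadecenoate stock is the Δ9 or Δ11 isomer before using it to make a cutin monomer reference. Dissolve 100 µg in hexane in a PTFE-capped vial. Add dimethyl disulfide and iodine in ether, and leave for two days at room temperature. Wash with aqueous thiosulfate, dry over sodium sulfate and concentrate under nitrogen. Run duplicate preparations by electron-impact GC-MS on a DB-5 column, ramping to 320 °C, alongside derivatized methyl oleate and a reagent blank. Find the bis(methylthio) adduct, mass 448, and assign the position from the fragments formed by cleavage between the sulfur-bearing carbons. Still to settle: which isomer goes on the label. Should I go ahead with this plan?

The assignment depends on whether the two isomers give distinguishable fragments. The parent ester has a nominal mass of 354, and adding dimethyl disulfide gives 448, as expected. Cleavage between the sulfur-bearing carbons of the Δ9 adduct should give m/z 217 from the methyl ester end and 231 from the acetoxy end. The Δ11 adduct should give 245 and 203, respectively, so the pairs do not overlap.

One subtlety is that the methyl ester and acetoxy groups have the same formula, a complication absent from methyl oleate. A Δ10 isomer would therefore share its main pair with Δ9, and Δ8 with Δ11. Neither is a candidate here, however, and the same spectra should distinguish the ends anyway. The ester fragment loses methanol, giving 185 for Δ9 or 213 for Δ11, while the acetoxy fragment loses acetic acid, giving 171 or 143.

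The acetoxy adduct will also elute later than the oleate adduct, so a successful control does not guarantee its recovery. Still, a compound of this size should pass through a DB-5 column by 320 °C, and 100 µg is ample even with incomplete conversion. Because the assignment rests on fragment masses, unequal yields or detector responses would not alter it, nor would a weak molecular ion. Oleate carryover could contribute m/z 217, but at a different retention time and paired with 173.

Chemical damage is similarly unlikely. Iodine-catalyzed addition at room temperature normally preserves the position of an isolated double bond, and a primary acetate should survive both the reaction and the thiosulfate wash.

None of these risks is likely to confuse Δ9 with Δ11, so the work can go ahead as planned with high confidence. Label the stock Δ9 if the adduct peak shows 217 and 231, or Δ11 if it shows 245 and 203.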